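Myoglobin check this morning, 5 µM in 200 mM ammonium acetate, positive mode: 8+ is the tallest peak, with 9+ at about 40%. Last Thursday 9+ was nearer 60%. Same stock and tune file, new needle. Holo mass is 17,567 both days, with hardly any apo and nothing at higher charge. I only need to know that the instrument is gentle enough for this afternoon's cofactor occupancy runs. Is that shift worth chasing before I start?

No, go ahead with your runs. The correct holo mass, hardly any apo and no high charge states show that myoglobin is staying folded and keeping its heme. A shift of that size between 8+ and 9+ is normal with a new needle, since the opening and position vary a little.

Keep the same tune and use today's spectrum as your reference. If your cofactor is weakly bound and occupancy looks low, repeat that sample at lower cone or collision voltage. If occupancy rises, use the gentler setting for the whole set.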